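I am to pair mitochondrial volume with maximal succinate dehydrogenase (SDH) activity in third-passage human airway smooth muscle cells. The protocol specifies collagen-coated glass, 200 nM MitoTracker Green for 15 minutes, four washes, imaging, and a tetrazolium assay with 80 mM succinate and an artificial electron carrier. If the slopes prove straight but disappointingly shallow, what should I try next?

I would be testing machinery that I had just tagged, and a tag can change performance without making cells look sick. A calcium sensor does this in engineered heart tissue, slightly weakening even healthy controls. My counterpart is the stain, and I could mistake its effect for a feeble culture.

This loading does lower maximal SDH activity in these cells, possibly by binding thiols, and neither the washes nor the carrier prevents it. So I would first assay unstained sisters to size the loss. Then I would switch to matrix-targeted GFP, which causes no detectable loss, allowing 24 hours for transduction and 48 without serum. I would check 20–30 imaged cells against unlabelled ones, and start the volume series afresh, since GFP reads higher than MitoTracker.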